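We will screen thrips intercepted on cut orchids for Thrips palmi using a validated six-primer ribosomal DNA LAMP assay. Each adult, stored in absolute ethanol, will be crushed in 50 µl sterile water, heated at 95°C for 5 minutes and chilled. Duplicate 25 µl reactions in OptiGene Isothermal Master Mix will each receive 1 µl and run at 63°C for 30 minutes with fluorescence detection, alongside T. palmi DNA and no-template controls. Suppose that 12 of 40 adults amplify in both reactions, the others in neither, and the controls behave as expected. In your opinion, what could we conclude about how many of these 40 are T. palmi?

LAMP uses six primers to recognise eight regions of its target, so a validated assay is highly selective. Ribosomal DNA is present in many copies per cell, and an adult thrips has thousands of cells. Even the one-fiftieth of a crude lysate used in each reaction should therefore hold ample template. Absolute ethanol preserves that DNA well, and crushing and heating release it while inactivating most nucleases.

The point most worth weighing is whether some negatives could be failed extracts, since the positive control does not test each specimen's preparation. That would require poor DNA release or substantial inhibition. However, a soft insect about a millimetre long is easily crushed and contributes very little inhibitor to 50 µl. Even a whole microlitre of carried-over ethanol would end up at roughly 0.08% in the reaction, too little to matter. Extracts near the detection limit would also tend to give some split duplicates, and there are none. Twelve successful extracts show that the preparation works on this material, while the clean no-template controls and fully concordant pairs argue against stray contamination.

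We could reasonably conclude that 12 of the 40 adults, or 30%, are T. palmi, and that the other 28 are other thrips, which this assay does not identify further. The result supports reporting T. palmi as present on the intercepted orchids.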